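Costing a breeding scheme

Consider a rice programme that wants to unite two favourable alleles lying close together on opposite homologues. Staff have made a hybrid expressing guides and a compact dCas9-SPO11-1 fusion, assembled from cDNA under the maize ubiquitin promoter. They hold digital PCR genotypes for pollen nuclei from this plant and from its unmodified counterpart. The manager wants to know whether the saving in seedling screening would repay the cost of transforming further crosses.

The number of seedlings needed varies inversely with the true crossover rate. A forecast therefore requires an active construct and an unbiased rate, and this programme has established neither.

The construct matters most. A correct coding sequence does not ensure SPO11-1 function in rice, and this cDNA design should be credited with no saving. The fusion is rebuilt from the genomic gene, retaining the introns. It is then introduced into callus grown from the seeds of a spo11-1 heterozygote, and null regenerants are scored for restored fertility against nulls given only dCas9. Anther extracts must contain the whole fusion, as cleaved SPO11-1 might account for rescue.

The budget must next cover a large screen of hybrid transformants. Plants that combine full-length protein, good accumulation of individually measured guides and binding by ChIP-qPCR are rare.

Three pollen samples are then typed side by side: the modified hybrid, the unmodified hybrid and a mixture from the parents. Their recombinant fractions among genotyped nuclei are T, C and B. Because the parents cannot produce recombinants between these markers, B is pure error, often 0.1–0.4% and similar to the true rate. Only probes that resolve alleles cleanly are retained. Each 26,000-partition well receives 1,000–2,000 nuclei, of which roughly 20% yield genotypes.

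The fold change is F = (T − B)/(C − B). It is reported with T/C, which understates any gain, and with uncertainty from all three samples, since the denominator is small. If both sexes respond alike, screening shrinks to 1/F of its former size.

Finally, the baseline is verified in F2 plants, each representing two meioses, and the gain is remeasured in progeny heterozygous across the interval, including guide-free siblings carrying the fusion. Evidence is limited and experience elsewhere is mixed. Even a functional fusion may save nothing, so the manager should require this local confirmation before investing.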